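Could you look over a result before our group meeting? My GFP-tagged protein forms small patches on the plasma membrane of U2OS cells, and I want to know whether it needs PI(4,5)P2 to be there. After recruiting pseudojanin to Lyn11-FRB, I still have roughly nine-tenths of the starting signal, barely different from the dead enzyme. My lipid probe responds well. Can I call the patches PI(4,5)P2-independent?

Not yet. Lyn11-FRB itself might have removed protein before you started. Your dead control shares that anchor, and scaling to baseline conceals the loss. Evidence for this is limited, so check your own cells. At matched expression, with and without the anchor, inspect the patches and compare unnormalized 100 × membrane/(membrane + cytosol), using free EGFP as the floor. Then leave out the anchor and co-express constitutively active 5-phosphatase IV for about 14 hours. Reduced localization relative to both inactive enzyme and protein alone would support lipid dependence, possibly indirect, despite your rapamycin result.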